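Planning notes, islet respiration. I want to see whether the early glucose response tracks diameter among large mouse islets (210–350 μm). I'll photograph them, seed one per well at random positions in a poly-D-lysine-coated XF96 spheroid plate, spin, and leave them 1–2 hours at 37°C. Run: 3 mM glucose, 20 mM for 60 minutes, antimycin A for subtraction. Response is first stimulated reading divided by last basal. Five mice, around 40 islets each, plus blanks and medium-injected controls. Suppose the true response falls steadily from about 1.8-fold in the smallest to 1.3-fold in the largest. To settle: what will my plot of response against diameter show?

Each islet serves as its own reference. Larger islets will consume more oxygen, but dividing stimulated by basal respiration removes the amount of tissue, along with any constant scaling from that well's sensor or the islet's position beneath it. Antimycin A subtraction removes the non-mitochondrial offset that would otherwise pull the ratios towards 1. Islets this large should give a usable signal individually in the spheroid plate.

Could well-to-well variation produce the differences by itself? A ratio of two single readings will be noisy, so I shouldn't make much of any one islet. To create or erase a trend, though, the error would have to track diameter. Random placement keeps edge effects, temperature gradients and injection differences from lining up with size. The coating and spin help hold the islets still, blanks track background drift, and the medium-injected controls will show any jump caused by injection alone.

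That leaves the question of whether random scatter could bury the slope. As a rough estimate, take a standard deviation of 0.25 in the ratio and about 150 glucose-treated islets spread across the size range. The standard error on the fitted end-to-end difference would be about 0.07, against a true difference of 0.5. Even twice that scatter would leave the decline detectable. I'll fit response against diameter with mouse accounted for, and colour the points by animal to see the trend within each preparation.

The plot will show a scattered but clear downward trend, from about 1.8-fold near 210 μm to about 1.3-fold near 350 μm, or roughly 0.035 less for each additional 10 μm. Medium-injected islets should sit near 1 throughout. Individual islets of different sizes will overlap, but the larger ones will show the smaller early glucose response on average.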